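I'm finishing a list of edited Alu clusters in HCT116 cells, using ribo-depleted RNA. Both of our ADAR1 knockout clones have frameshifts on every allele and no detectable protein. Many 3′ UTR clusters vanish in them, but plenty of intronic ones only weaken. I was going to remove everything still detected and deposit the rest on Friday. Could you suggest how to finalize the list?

Hold off on removing them. Even in clean ADAR1 knockouts, ADAR2 can preserve almost half of cluster editing, largely intronic. Knock out ADAR2 in one clone and resequence. Keep adequately covered clusters whose G/(A+G) falls at least 85% from wild type in that double knockout, reject unchanged ones, and flag the rest. Use your current clones solely to grade ADAR1 dependence. Labs disagree about how much survives, so compare your single and double knockouts to find out. For Friday, mark persistent clusters unresolved unless variants or misalignment explain them.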